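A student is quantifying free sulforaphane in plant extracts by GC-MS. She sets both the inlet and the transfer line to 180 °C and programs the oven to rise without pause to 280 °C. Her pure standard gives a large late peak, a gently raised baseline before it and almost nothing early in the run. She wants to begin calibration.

**Question 1. Does the nearly empty early region show that sulforaphane survived?**

No. Its breakdown product, 3-butenyl isothiocyanate, appears there when formed in the inlet. Product formed during travel through the column spreads into a hump just before sulforaphane. She should plot m/z 113 throughout and check the raised baseline for the product's spectrum.

**Question 2. Which change matters most, and why?**

She should pause the oven at 150 °C until elution is complete, since exposure in the column lasts minutes. Her cooled zones gain little because exposure there is brief. A 225 °C inlet with a 20:1 split and a 250–290 °C transfer line are suitable.

**Question 3. When is she ready to calibrate?**

The hump must disappear first. She then divides the product's area by the sum of the product and sulforaphane areas and multiplies by 100, aiming below 1%. Because these conditions are not fully validated, she should confirm this with her own standard, then calibrate using an internal standard such as 2,6-dimethylphenyl isothiocyanate.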